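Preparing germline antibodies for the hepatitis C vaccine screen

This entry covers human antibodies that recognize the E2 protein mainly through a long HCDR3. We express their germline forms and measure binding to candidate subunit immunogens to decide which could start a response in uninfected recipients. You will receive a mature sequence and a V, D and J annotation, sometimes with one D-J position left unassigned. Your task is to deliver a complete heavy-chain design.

The usual approach is to keep the mature residue or restore the D-encoded one according to an alignment. At best, this recovers one donor's ancestor. Recipients make their own junctions, in which a third residue may predominate, and a retained mature residue can make weak immunogens look adequate. Choose the residue that is common across people.

1. Gather deep heavy-chain repertoires from several unexposed donors. Aim for hundreds of millions of sequences or more, because long-HCDR3 precursors can occur at less than one per million.
2. Revert all clearly templated D and J residues, so that the query resembles an unmutated receptor.
3. Write an amino acid pattern from the D motif through the J-encoded end of HCDR3. Keep the spacing and anchor the end, so that you compare equivalent positions. Permit germline or mature alternatives at mutated D sites.
4. Place a wildcard at the unassigned position. This is the essential step, because offering only the two obvious residues would hide any other winner.
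5. Search long HCDR3s, starting at the antibody's length and broadening if matches are few. Leave the V-D junction unrestricted, since its variability would exclude useful matches.
6. Count each clonotype once per donor to stop expanded clones from dominating. For each of the twenty amino acids, divide its count by the total matches.
7. Select the most frequent residue, even if you expect poorer binding. The screen should reflect the cells that recipients actually have.
8. Verify that it appears in independent clonotypes and donors, then recount with each donor removed, so that no individual decides the result. Record sparse or nearly tied counts as uncertain.
9. Retest screening hits against diverse natural junctions. One construct misses that diversity and may retain other mature residues, so even tight binding may not carry over.

Support for this procedure is limited, and it has not been shown to improve human priming. To trace a particular lineage's history, use nucleotide alignment and phylogenetic inference.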